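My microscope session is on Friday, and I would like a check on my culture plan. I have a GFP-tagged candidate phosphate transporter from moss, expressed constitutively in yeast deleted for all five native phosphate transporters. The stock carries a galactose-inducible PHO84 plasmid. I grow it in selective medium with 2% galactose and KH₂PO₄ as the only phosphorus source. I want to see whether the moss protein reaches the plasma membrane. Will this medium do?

Yes, keep your medium. This mutant struggles when a weak candidate is its only route to phosphorus, and that is when 1 mM glycerol-3-phosphate helps sustain it. Your galactose induces PHO84, which feeds the cells whatever the moss protein does, so no supplement is needed. Maintain selection for both plasmids, harvest in mid-log phase, and image beside an untagged control at identical settings. Look for fluorescence that coincides with a plasma membrane marker, and report the result as localization only.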